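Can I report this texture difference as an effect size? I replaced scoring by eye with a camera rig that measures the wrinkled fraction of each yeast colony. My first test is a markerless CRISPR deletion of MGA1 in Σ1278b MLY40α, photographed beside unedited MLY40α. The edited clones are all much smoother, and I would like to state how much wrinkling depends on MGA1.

Best answer: That figure would credit MGA1 with the effect of two mutations. MLY40α carries a RIM15 nonsense allele, 1216G>T, which hardly shows alone but greatly strengthens the weak phenotypes of mga1Δ and tpk2Δ. Neither your unedited control nor a better camera can reveal this. Repeat the edit in MLY41a after sequencing RIM15 to confirm that it is intact, and measure against unedited MLY41a. Keep each comparison within one mating type, because MATα colonies in this lineage are a little plainer whatever their RIM15 allele. Report your current clones as rim15 mga1Δ.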